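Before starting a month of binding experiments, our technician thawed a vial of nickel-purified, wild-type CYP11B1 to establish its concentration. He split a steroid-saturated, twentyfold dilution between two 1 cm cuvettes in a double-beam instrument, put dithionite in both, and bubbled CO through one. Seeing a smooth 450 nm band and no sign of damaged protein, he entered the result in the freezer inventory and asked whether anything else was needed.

The inventory entry is likely too small. Some CYP11B1 resists dithionite in spite of saturating steroid and never binds CO. Because that material sat in both beams, the instrument subtracted it away and left a convincing trace.

He needs to repeat the run using 5 mM Cymal-5 where he used steroid, which permits full formation of the reduced CO complex. The reference cuvette should hold everything except protein, so that he sees absolute spectra. He should scan after fresh dithionite, add CO gently, and keep scanning until the 448 nm peak tops out. A persistent 392 nm peak means reduction is unfinished, while growth at 420 nm points to inactive enzyme. If both are absent, he can subtract the earlier scan and enter 20 × (ΔA450 − ΔA490) / 0.091 as the concentration in µM.

Without Cymal-5, he can measure the pure ferric enzyme in 400 µM 11-deoxycorticosterone and enter 20 × A393 / 0.096. That requires a clean high-spin shift, which leftover imidazole could prevent. His binding experiments should contain no Cymal-5, as it may occupy the substrate site.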